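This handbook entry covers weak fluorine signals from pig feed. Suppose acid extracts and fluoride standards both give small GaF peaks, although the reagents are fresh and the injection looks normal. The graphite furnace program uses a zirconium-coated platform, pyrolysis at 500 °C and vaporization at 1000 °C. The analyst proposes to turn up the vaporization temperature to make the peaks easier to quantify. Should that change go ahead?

A vaporization step of 1000 °C lies on the steep rising side of the GaF response, so more heat is exactly what this program needs.

1. Raise vaporization to 1200–1300 °C. In both standards and acid feed extracts, the signal climbs sharply until about 1200 °C and then declines more gradually.

2. Stop within that range. The objection to extra heat concerns settings such as 1600 °C, which add no sensitivity. At that temperature, simple 0.1 mg/L fluoride solutions read about a fifth low with 200 mg/L calcium, and phosphate inflates results more than it does at 1300 °C. Moving up from 1000 °C to the signal maximum is a different matter.

3. Keep the normal precautions for feed, because acid suppression and some phosphate bias occur even at 1300 °C. Dilution toward 0.1 mg/L fluoride with standard addition handles sensitivity changes, while viewing the spectrum checks for overlap that additions cannot correct.

4. Recalibrate at the new temperature, since the old slope no longer applies, and run the batch with the hotter program.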